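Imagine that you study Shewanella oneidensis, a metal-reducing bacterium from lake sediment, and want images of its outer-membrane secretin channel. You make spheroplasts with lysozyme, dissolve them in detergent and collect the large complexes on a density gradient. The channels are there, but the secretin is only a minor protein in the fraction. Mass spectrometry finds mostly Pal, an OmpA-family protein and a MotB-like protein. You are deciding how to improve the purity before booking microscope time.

All three of those contaminants carry a peptidoglycan-binding domain. Why should such small proteins travel with a huge channel? Probably they are still holding on to pieces of wall. Lysozyme can round a cell without finishing the digestion, and each leftover fragment can gather many proteins into a particle that follows your target through another gradient.

So move the enzyme to a point where it can reach its substrate. Lyse the cells on ice in 1% dodecyl maltoside, clarify, and pellet at about 140,000 × g for 40 minutes. Resuspend that pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% dodecyl maltoside, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Give it 15 minutes at 37 °C, then pellet again. The freed proteins should remain above while the channels go down. Only then run your gradient.

The fragment explanation is an inference, and the benefit may vary between species. Divide one culture, try both orders, and see which makes the secretin a dominant band.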